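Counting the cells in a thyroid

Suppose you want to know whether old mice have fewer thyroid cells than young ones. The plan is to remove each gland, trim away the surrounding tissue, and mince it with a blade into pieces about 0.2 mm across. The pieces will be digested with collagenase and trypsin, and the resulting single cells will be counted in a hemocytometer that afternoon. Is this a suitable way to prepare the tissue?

Piece size deserves care when mouse thyroid is grafted into the spleen. There, 0.2 mm pieces delivered by fine needle vanish within a month, whereas 0.5–0.7 mm pieces delivered by wider needles persist. Results differ between labs, so anyone grafting should compare sizes through one needle. These glands, however, will be dissociated and counted. Nothing has to engraft, and smaller pieces give the enzymes more surface to work on. Mince to 0.2 mm as planned, and digest the old and young glands under the same conditions.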